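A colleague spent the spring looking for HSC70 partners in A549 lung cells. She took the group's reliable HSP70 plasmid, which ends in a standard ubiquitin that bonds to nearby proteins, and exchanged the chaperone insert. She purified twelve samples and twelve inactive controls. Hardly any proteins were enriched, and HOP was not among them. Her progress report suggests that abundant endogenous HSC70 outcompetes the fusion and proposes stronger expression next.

Her replication was adequate, but she should examine ubiquitin residue 48 before changing expression. With lysine there, an HSC70 trap can return almost nothing even though the equivalent HSP70 trap works. Chains assembled on that residue probably deliver the fusion and its captives to the proteasome, and a stronger promoter would leave that route open. The absence of HOP points to a failed assay.

I recommend rebuilding with K48R, including the HSP70 plasmid if she intends a comparison. She needs matching ΔGG controls, lacking both terminal glycines, and ubiquitin by itself. Once the active bait shows a ladder and ΔGG shows none, she can repeat the purifications at the same scale under denaturing conditions. HOP, HIP and HSP90 should emerge at a 5% false discovery rate. Validation should wait until then.

Evidence for this explanation is indirect and confined to one cell line. Comparing both variants' ladders with and without brief proteasome inhibition could support it, although that check remains untried.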